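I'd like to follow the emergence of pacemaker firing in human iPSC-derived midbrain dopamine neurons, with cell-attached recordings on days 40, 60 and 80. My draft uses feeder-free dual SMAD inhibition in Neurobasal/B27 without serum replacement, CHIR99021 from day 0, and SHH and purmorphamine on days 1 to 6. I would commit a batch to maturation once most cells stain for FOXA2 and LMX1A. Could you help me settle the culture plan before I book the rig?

Add EN1 to that stain before investing eighty days in a batch. Hedgehog exposure that suffices for FOXA2 can leave this midbrain marker scarce. In at least one human line, keeping purmorphamine in lifts EN1 markedly, to around half the cells by day 13, with no movement in the high FOXA2, LMX1A or OTX2 percentages. Your proposed check would pass either culture.

Stain your normal progenitor harvest for all four. If EN1 alone is low, divide one differentiation between your day 6 withdrawal and 2 µM purmorphamine from day 1 to the end of patterning, with everything else matched. On day 16, count EN1/LMX1A double-positive cells over all nuclei.

Whether longer exposure yields more mature neurons is unknown, so plate your usual number of coverslips. If extension brings no gain, retain your withdrawal day, harvest on day 16 and tune a late CHIR99021 boost should EN1 stay low. If it raises the count and preserves FOXA2 and OTX2, repeat it in two further differentiations, then book the rig for cells made that way.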